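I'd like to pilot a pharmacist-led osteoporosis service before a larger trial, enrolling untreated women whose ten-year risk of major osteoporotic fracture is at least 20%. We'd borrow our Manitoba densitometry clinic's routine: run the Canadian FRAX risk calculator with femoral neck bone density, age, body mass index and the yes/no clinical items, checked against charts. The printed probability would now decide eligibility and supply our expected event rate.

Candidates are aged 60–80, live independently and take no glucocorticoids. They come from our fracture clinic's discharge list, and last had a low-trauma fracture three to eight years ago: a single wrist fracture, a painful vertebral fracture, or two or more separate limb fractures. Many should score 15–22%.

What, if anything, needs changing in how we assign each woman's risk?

The printed probability can determine eligibility and expected events only if it is reasonably calibrated for these particular women, especially near 20%.

Several requirements are met. The Canadian model suits Manitoba, the ages are within range, bone density is measured and clinical items are verified. Glucocorticoid dose is irrelevant, and independent living limits concern about severe frailty. The sharp excess risk just after a fracture is concentrated in the first two years, so it should have largely subsided.

The remaining assumption is that “previous fracture: yes” describes all three histories adequately. FRAX applies one average effect, regardless of site or number. Yet a clinical vertebral fracture or repeated fractures generally predict more future fractures than a single wrist fracture, even at the same femoral neck density. Chart checking confirms the answer but cannot restore this lost information. Risk is therefore likely to be understated in the vertebral and multiple-fracture groups, and may be somewhat overstated in the wrist group.

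This would matter little if scores were far from the threshold, but many will be 15–22%. For illustration, a woman scoring 17% needs only an 18% relative increase to reach 20%. She could be excluded while a lower-risk woman with one wrist fracture and a score of 21% is enrolled. Calibration across a general densitometry population would not carry over reliably to this mixture, so the expected event rate could also be wrong.

The assignment should therefore change. Keep FRAX as the starting value, extract fracture site and number from the charts, and apply a prespecified, externally derived adjustment for those histories before using the 20% threshold. Base expected events on the adjusted risks over the actual follow-up period, and carry a plausible range of adjustments into planning the larger trial.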